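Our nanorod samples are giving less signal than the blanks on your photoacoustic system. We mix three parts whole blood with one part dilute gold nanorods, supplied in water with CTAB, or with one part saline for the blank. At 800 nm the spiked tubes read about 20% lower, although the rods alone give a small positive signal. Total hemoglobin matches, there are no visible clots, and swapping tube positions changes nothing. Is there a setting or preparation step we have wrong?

Most likely the CTAB is lysing your red cells, helped by the water. In concentrated blood, near-infrared amplitude tends to follow intact-cell hematocrit, so lysing roughly a fifth of the cells could outweigh the small contribution from the rods, while total hemoglobin stays unchanged. The reason is unsettled, but may involve lost scattering.

Spin a spiked tube and a blank, and look for red supernatant and a smaller packed cell volume. Also mix blood with rod-free supernatant from your stock, and separately with water. A drop with supernatant alone implicates CTAB, while a drop with both points to osmotic swelling or lysis.

To fix it, coat the rods with thiolated PEG, wash twice and resuspend in saline, using the final wash as your blank. Coat first, because stripped rods aggregate in salt, and confirm their absorption peak afterward. If coating is impractical, fully lyse the blood for both samples and blanks.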